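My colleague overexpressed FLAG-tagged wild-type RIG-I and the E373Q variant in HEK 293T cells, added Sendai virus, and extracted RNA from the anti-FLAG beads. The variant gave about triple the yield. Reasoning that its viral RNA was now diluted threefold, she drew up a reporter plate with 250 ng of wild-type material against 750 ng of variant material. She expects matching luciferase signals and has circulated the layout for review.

Tripling the dose is unlikely to close the gap. Expect the E373Q wells to sit near background. Her calculation assumes unchanged viral capture, but RIG-I needs ATP hydrolysis to release host duplexes. This mutant apparently stays on plentiful ribosomal RNA, which takes the place of viral cargo. She should transfect equal masses and read the mutant's background-subtracted relative activity from a wild-type dilution curve, then multiply by its fold increase in RNA yield per recovered protein. Dilution predicts about one. A much smaller product points to lost stimulatory RNA.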